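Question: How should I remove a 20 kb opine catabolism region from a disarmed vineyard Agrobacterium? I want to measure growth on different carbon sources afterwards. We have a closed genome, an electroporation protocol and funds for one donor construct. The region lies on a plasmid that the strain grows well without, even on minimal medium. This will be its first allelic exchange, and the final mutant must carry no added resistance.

Best answer: People will worry about essential genes in so large a deletion, but your strain can spare the entire plasmid. I would look instead at staking your only construct on an untried host. The customary suicide donor has just a brief chance to integrate, and if it misses, no amount of picking or counterselection produces a mutant. Some Agrobacterium strains give no crossovers this way, for unexplained reasons. Should yours be one, you would lose your budget and might wrongly call the region undeletable.

I'd buy a replicating donor, though its track record is short, after plating untransformed cells to confirm spectinomycin sensitivity (substitute another marker if they grow). Use borderless pVS1 with sacB, backbone resistance and eforRed outside 1 kb arms, and FRT-flanked spectinomycin resistance plus sfGFP inside. Resistance alone now proves nothing about recombination. Give eight transformants separate overnight cultures without antibiotics, then spread on M9 containing spectinomycin and 10% sucrose. Red colonies retain the backbone, so restreak those that are only green. Verify by PCR from outside both arms, excise the cassette using an unstable Flp plasmid, and check that this plasmid is lost too.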